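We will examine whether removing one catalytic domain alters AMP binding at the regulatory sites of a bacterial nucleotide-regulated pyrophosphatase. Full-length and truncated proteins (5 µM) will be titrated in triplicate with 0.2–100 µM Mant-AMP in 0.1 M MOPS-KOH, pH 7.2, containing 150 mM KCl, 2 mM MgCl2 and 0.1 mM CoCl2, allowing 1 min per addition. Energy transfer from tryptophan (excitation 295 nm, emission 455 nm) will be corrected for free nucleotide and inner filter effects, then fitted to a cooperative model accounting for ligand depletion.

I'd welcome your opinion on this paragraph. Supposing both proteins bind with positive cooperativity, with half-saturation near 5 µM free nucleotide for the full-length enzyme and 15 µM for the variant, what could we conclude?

I picture myself as the enzyme, sitting in neutral buffer with magnesium and cobalt to keep my metal sites occupied. There is no substrate to turn over, and a titration lasting perhaps twenty minutes gives me little reason to unfold. After each addition I have a minute to respond. At a rough association rate of 100,000 per molar per second, micromolar nucleotide equilibrates with me within seconds. A slow rearrangement would have to take tens of seconds or more to distort my curve, and a steady signal before the next addition would dispose of that possibility.

What arrives in my regulatory pocket is AMP with an extra aromatic group on its ribose. Could that make me treat it differently? It might shift my affinity, and a badly placed label could disrupt communication between my sites. But I still bind it cooperatively at micromolar concentrations, as expected for regulatory binding. My truncated counterpart meets the same label in the same regulatory domains, so its contribution should largely cancel. To create the whole difference, the label would have to favour one of us threefold, for example by touching the deleted domain, and nothing here suggests that. Competition with unlabelled AMP would be a useful confirmation.

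At 5 µM, I also take up an appreciable share of the added nucleotide, but the fit accounts for that, and 100 µM brings even the variant close to saturation.

I would conclude that the deleted catalytic domain is not required for nucleotide binding or positive cooperativity, but that its removal weakens apparent affinity about threefold, roughly 2.7 kJ/mol at room temperature. The domain therefore modestly supports regulatory binding, probably through conformation or subunit contacts. I would keep the paragraph as written and report 5 and 15 µM as Mant-AMP half-saturation values, with AMP likely to follow the same trend.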